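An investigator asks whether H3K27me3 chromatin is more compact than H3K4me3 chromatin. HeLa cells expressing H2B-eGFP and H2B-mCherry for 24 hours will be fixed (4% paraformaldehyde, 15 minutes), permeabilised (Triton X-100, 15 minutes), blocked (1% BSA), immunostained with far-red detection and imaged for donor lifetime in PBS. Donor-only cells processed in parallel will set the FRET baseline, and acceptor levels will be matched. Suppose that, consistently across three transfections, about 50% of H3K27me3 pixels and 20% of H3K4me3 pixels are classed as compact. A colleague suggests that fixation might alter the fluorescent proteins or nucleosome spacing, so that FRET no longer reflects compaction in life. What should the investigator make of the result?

Donor lifetime shortens when tagged nucleosomes lie close together, so a larger fraction of short-lifetime pixels indicates tighter packing. Paraformaldehyde can shift the lifetime of eGFP, but the donor-only cells receive the same treatment, so that shift is built into the baseline. Any loss of functional mCherry or general shrinkage applies to chromatin carrying either mark, and matching acceptor levels removes unequal expression as an explanation.

For fixation to create this result, it would have to compact H3K27me3 regions selectively, or loosen H3K4me3 regions, enough to produce a 2.5-fold difference where none existed. Crosslinking largely holds nucleosomes near their existing neighbours, and nothing here suggests such a large, mark-specific rearrangement. It could move the absolute percentages, which depend on the chosen threshold anyway, but is very unlikely to determine their order.

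The difference holds across three transfections and fits the association of H3K27me3 with Polycomb repression and of H3K4me3 with open promoters. The investigator should conclude that H3K27me3 chromatin is more compact than H3K4me3 chromatin in these cells.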